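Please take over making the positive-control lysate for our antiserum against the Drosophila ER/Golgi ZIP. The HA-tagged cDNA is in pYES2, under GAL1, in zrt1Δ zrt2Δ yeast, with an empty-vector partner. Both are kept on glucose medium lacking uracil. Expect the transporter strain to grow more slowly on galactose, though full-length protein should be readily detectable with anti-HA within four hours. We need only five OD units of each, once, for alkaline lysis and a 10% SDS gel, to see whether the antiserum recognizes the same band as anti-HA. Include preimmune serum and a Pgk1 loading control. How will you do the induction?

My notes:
These cultures are coming off glucose, so GAL1 starts out repressed. A direct switch to galactose could spend much of my four hours in lag. An overnight in raffinose removes that delay without inducing the transporter, and I need a starter culture anyway.

The host lacks both main zinc uptake systems, which makes me wonder about supplementing. However, that defect bites hardest in chelated or zinc-limited medium, and both strains already grow on their uracil dropout. Changing the sugar leaves the zinc supply as it was. An ER/Golgi ZIP might shift zinc between compartments or burden the secretory pathway, and either could explain slower growth on galactose. That would matter over days, when poor expressers could take over. Here I will make most of the biomass beforehand, and full-length protein is expected within a doubling or two. Five OD units is only about ten millilitres of culture.

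What about the extraction? Alkaline lysis normally ends with boiling, which suits soluble proteins but can aggregate a transporter with eight or so membrane spans. Pgk1 would look fine regardless. I have no sign that this particular ZIP misbehaves, and I only need a visible band, but gentler warming costs nothing. Odd migration would be harmless because both antibodies see the same lysate, while the empty vector and preimmune serum already account for yeast cross-reactions.

So I will use the ordinary induction. Both strains go overnight at 30 °C in uracil dropout with 2% raffinose, get diluted to an OD600 of about 0.2 in 20 mL of the same, and grow to about 0.5. Then I add galactose to 2%, shake for four hours, and collect five OD units of each by measured density. After the alkali step, my only precaution is to warm the pellets in SDS sample buffer at 50 °C for ten minutes instead of boiling. I think it very likely that this single run will supply the control we need.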